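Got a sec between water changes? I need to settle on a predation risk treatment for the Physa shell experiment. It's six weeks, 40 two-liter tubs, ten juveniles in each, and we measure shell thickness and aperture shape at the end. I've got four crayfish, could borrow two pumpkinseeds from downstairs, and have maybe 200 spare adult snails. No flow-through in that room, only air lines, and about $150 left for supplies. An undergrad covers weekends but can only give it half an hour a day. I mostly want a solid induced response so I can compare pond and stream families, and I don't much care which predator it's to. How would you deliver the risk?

I'd use water from snail-fed crayfish, with a little crushed snail added, and dose the tubs by hand. Predator odor plus injured conspecifics generally induces more strongly than either alone, and pooling gives every family the same cue.

1. House the crayfish separately, each in about 3 L of aerated water with a shelter and lid.
2. Feed each one a snail three times a week, with pellets as needed after collecting cue. That uses 72 snails.
3. Each day, pool about 500 mL from each crayfish, crush two snails into it, and strain. That uses another 84, leaving about 40 spare. Replace the water you took, and change more if ammonia appears.
4. Swap 100 mL of this into each of 20 risk tubs, and 100 mL of clean water into the 20 controls, using separate equipment. Collect a little extra for spills. With marked cups, this should fit the weekend half hour.
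5. Split every family across both treatments, intersperse the tubs, and start the juveniles as young as you can. Feed equally and change the water once or twice a week, just before dosing.

Treat that dose as a starting point. Snails crawling to the waterline in the first few days suggest the cue is active, and if they don't, double it. Use lids so they can't escape, and give every tub a similar piece of cuttlebone so calcium doesn't limit thickening. Containers, cuttlebone and an ammonia kit should fit your budget.

If weekends prove tight, freeze premeasured doses for those days. Pumpkinseeds are the better choice if you particularly want rounder, crush-resistant shells, as crayfish tend to induce elongate shells with narrow apertures, but the fish need more space and care.

At the end, adjust both traits for shell size, since risk also changes growth, and treat the tub as your replicate.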